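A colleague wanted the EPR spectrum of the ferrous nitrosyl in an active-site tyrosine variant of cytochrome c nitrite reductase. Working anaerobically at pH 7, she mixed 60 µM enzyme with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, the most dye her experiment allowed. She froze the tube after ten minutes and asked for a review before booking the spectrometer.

Remake the sample. Turnover drains those two equivalents of dye, leaving nothing to rebuild the nitrosyl as NO escapes. Reduce for 30 minutes, then add the NO donor DEANO (diethylamine NONOate) to 1.8 mM from an anaerobic alkaline stock. Excess NO pushes the dissociation backward and can double or triple occupancy, to about full.

Keep the tube capped another 60 minutes before freezing anaerobically. Variants can need over an hour, probably because slow loss of the proximal ligand pulls an unfavorable reduction forward. These are working conditions, so confirm occupancy by counting spins.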